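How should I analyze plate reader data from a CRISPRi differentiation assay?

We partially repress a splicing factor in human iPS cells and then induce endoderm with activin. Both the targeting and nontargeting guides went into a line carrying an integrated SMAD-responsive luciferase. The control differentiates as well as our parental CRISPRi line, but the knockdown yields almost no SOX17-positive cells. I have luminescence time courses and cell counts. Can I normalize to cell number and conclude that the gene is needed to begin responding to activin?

Before drawing that conclusion, put both guides into the parental line. So far you have only seen the knockdown in cells carrying luciferase. Your control shows that healthy cells tolerate the construct, but depleted cells may be close enough to a threshold that it turns sluggish differentiation into none. Normalizing cannot undo that.

1. Set up four cultures together: each guide in parental cells and each guide in reporter cells. Match density, medium, and depletion. Check what regulatory DNA the construct adds and whether it interrupts a gene.

2. Measure outcomes that need no luciferase, such as cell number and the SOX17-positive fraction over several days, in independent differentiations.

3. Subtract the control value from the knockdown value within each line, and compare those differences. This matters most. If they disagree, treat the reporter line as a modifying background. The construct, its insertion, or clonal variation could be responsible.

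4. Describe the defect in parental cells. If early markers appear and SOX17 follows weakly or late, the cells can begin differentiating. Milder repression may help reveal this.

5. Measure phospho-SMAD2 in those same reporter-free cultures. If it is normal, consider opposing pathways, and vet any further reporter in the same manner.

6. See whether proliferation and death track the defect, and whether inhibiting apoptosis restores differentiation. The answer may change with stronger repression.

7. Verify the parental-line phenotype with a second guide and a rescue cDNA.

This kind of interaction can occur with dpp-lacZ in fly eyes, but its frequency elsewhere is unknown, and your line may be fine. If the knockdown is equally severe in both lines at a strength that leaves some differentiation to lose, go ahead with the plate reader under those conditions.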